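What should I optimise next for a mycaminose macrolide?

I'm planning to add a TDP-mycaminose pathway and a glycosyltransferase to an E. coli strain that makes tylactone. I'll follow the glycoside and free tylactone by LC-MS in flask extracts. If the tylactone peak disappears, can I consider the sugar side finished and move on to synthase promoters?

You need one more culture before deciding. A missing tylactone peak says nothing about how much polyketide the cells could have made.

With narbomycin, which carries desosamine, the sugar operon can shrink molar output to around a thirtieth without leaving any aglycone. Removing host pathways that draw on the same TDP-sugar precursor then lifts titre over tenfold. That is established in shake flasks for the E. coli K207-3 lineage, so your sugar and synthase need their own test.

Grow your strain with the sugar plasmid and, separately, with its empty vector, using identical selection. Add up moles of glycoside and tylactone in each. Use a standard for each compound, and check cell density and extraction recovery.

If both barely produce, repair the synthase and repeat. If both produce well and about equally, with no tylactone left in the sugar strain, go ahead with your promoters.

A much smaller total with the sugar plasmid shows lost output, though not why it was lost. In that case, knock out rmlC, wecD, wecE, vioA and vioB where present, and keep the mutant if it makes more glycoside per litre than its parent.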